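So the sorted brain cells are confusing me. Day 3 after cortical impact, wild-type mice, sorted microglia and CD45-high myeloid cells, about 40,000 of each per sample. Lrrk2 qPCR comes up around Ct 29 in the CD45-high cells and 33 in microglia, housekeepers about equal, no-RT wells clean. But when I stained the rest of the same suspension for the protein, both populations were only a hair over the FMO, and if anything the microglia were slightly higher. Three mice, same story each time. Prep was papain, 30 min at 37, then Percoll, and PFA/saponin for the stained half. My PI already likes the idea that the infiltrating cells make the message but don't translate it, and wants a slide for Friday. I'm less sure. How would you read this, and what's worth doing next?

My read is that the flow stain isn't detecting LRRK2, so it can't tell you about translation. The likely explanations, in order, are:

1. Both signals are background. Mouse myeloid cells can carry too little LRRK2 for flow, even with an antibody that works on human monocytes, so changing clones may not help. An FMO doesn't control for nonspecific binding, and microglial autofluorescence could explain their slight lead. Run wild-type and Lrrk2 knockout cells side by side, with Fc block and titrated antibody.
2. The antibody doesn't work in PFA/saponin. Try CD11b-positive spleen cells, adding BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466). If only transgenics separate from knockouts, native levels are below your detection limit. If neither they nor wild types do, troubleshoot the stain.
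3. The prep costs you signal. Papain is less likely to affect an intracellular protein, but splitting the transgenic spleen with and without digestion will check.

The roughly 16-fold mRNA difference is plausible for infiltrating monocytes and neutrophils, although Ct 33 is low enough to make the ratio approximate.

The best next experiment for native protein is a blot of sorted cells with a knockout-validated antibody such as N241A/34 or MJFF2. Pool mice to aim for a few hundred thousand cells per lane, use a 3 to 8% Tris-acetate gel with wet transfer, and separate Ly6G-positive cells if numbers allow, adding protease inhibitors promptly. If you need flow and wild types won't resolve, injure transgenics and knockouts, subtract each population's knockout median, and report it as overexpression, which may alter cell behaviour.

For Friday, show the qPCR by mouse and title it "Lrrk2 mRNA is enriched in CD45-high myeloid cells; protein not yet resolved." A translation claim would need reliable protein measurements plus ribosome association data.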